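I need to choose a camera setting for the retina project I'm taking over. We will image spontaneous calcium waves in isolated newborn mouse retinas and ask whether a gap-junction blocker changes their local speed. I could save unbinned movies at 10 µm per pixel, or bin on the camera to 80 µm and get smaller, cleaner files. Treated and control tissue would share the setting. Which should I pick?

Sharing a setting feels fair, but a local gradient depends on the distance it spans. For cortical slow waves imaged in anesthetized mice, coarser sampling can make fronts look more planar and even reverse which condition is faster. I don't know that retinal waves do this, so I need data that let me check.

That favors unbinned movies, which I can coarsen later. Camera binning would discard the detail permanently, and straight-looking fronts at 80 µm wouldn't tell me that nothing was lost.

I mustn't treat 10 µm as the truth either, since timing noise between close pixels might make waves look too slow. I'll make copies at 20, 40 and 80 µm, find the waves anew with clustering scaled to each, and calculate speed as 1/|∇T| from the arrival times. Then I'll plot treated and control speeds against spacing. If their separation changes, I'll see whether synthetic plane waves of known speed, with our frame rate and each group's noise, drift similarly.

I'm recording unbinned, and any drug effect will be quoted with the pixel sizes that support it.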